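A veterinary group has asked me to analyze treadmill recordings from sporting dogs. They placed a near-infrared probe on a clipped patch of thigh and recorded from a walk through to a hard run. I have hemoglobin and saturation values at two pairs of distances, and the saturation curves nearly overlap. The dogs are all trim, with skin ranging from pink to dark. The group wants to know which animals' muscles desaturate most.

Skin color catches my eye, but a thin pigment layer should largely cancel in a slope-based measurement, given enough detected light. Fat concerns me more. Even a trim dog may have millimeters of it within reach of both pairs, flattening both curves together. My ranking could partly be a ranking of leanness.

I will ask for ultrasound measurements of fat thickness at each probe site. For each pair, I will subtract final running saturation from walking saturation, then plot and fit fall = a + b × thickness, with a confidence interval for b. A negative slope would support dilution, once I have considered sex and fitness. A flat slope among a few similar dogs would leave the question open.

I will also sum oxygenated and deoxygenated hemoglobin and calculate 100 × (HbT_long − HbT_short)/HbT_short. Positive values would suggest layering.

The limited human evidence gives me no correction for dogs. If thickness matters here, I will account for it in comparisons and call the falls probably attenuated. Without measurements, I will report fat's contribution as unknown.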